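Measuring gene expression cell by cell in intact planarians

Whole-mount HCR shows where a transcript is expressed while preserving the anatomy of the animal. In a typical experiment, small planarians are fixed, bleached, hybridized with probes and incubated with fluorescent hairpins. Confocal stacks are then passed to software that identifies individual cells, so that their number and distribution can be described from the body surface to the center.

A quickly prepared specimen can suggest that expression fades toward the center when only the staining does. Proteinase K deepens labeling with little gain in brightness. To improve both, follow bleaching with 30 minutes in DEEP-Clear S1 at 37°C, after which digestion is redundant. Remove unbound probe with four half-hour washes at room temperature, which leave about three times as much signal as washes at 37°C. Mount in glycerol or ProLong Glass, because the signal is lost in Scale S4. Evidence is limited to small Schmidtea mediterranea, so inspect individual deep planes and confirm specificity with biological and no-probe negatives.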